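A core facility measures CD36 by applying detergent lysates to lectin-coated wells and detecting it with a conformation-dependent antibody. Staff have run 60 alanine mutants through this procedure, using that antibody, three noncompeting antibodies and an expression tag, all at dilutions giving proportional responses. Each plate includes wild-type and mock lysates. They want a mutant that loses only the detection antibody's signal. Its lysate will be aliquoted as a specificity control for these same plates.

Start with what a well contains. Its signal is S = B + kX, where B is background, X is the amount of antibody bound to captured CD36, and k converts that amount into absorbance. Mock lysate supplies B. Subtracting it leaves kX, and dividing by the corresponding wild-type value cancels k:

Percent binding = 100 × (mutant − mock)/(wild type − mock).

Any mutant-specific effect of extraction or lectin capture remains inside X. That matters when the ratio is used to claim that a fold tolerates substitution in the membrane, because staining cells can reveal losses that lysates do not show. Here, however, the chosen mutant will be used as a lysate on the same plates. X is exactly the quantity of interest, and no cell comparison is needed.

Set aside mutants whose tag signal is below about 40% of wild type. Choose one with detection-antibody binding below 25% and binding above 75% for all three controls, confirm it in replicate wells, and prepare the aliquots.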